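The linker 1,3-diaminopropane has two reactive ends, which let it tie polymer chains together. Add a large excess, however, and the material softens at a lower temperature. Linkers attached by one end probably curl into rings, using up attachment sites without joining anything.

Similarly, a peptide coating can guide orderly regrowth of tooth enamel in artificial saliva, yet look useless in a concentrated mineral solution. Spontaneous precipitation probably buries its effect under disordered deposits.

In both cases, a generous supply seems to favour a competing process over the wanted one.

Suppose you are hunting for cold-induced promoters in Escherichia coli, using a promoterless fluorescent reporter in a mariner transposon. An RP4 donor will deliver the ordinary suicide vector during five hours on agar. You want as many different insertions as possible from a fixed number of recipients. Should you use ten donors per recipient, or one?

The parts match as follows, although the mechanisms differ.

| Case | Supplied in excess | Competing process | What suffers |
|---|---|---|---|
| Polymer | Linker | Probably ring closure | Crosslinking |
| Enamel | Dissolved mineral | Probably precipitation | Ordered growth |
| Mating | Donors | Killing of recipients | Library size |

With this vector, one donor per recipient is the safer start. Ten can lower both survival and yield, so promoters could be missed simply because the cells reporting them died.

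Unlike the chemical cases, this one lets you shield the material at risk. Ordinary suicide vectors omit trbK, the RP4 entry-exclusion gene, leaving recipients open to repeated, potentially lethal mating. Add it inside the transposon, with its own promoter and ribosome-binding site, arranged so that it cannot drive the reporter. A copy that stays in the donor cannot protect recipients. Test both vectors at both ratios in triplicate, measure survival against a donor-free control, and move to 10:1 only if it yields more edited cells per mating.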